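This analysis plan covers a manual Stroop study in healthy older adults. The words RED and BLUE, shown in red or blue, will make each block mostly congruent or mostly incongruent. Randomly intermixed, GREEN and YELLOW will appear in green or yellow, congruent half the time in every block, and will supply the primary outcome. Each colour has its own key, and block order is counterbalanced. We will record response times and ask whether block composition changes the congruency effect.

We considered whether memory for earlier responses could bias this comparison. A word can reinstate the response from its latest occurrence, several trials earlier, which previous-trial covariates do not capture. This creates a spurious interaction when the analysed words have different congruent proportions across blocks, because the reinstated response then favours congruent trials more in one block.

Our outcome words are 50% congruent throughout and use two colours of their own. Their last response will match the required one half the time, for both trial types in both blocks. The confound is therefore absent, and we will use the conventional analysis.

We will retain GREEN and YELLOW trials, exclude errors and trials following errors, and fit a multilevel model containing congruency by block type and congruency by previous congruency, with participant random effects. A smaller congruency effect in mostly incongruent blocks will be read as support for block-wide control.

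Because reports on such retrieval disagree, the analyst should verify the expected balance by tabulating match rates. No further adjustment is planned.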